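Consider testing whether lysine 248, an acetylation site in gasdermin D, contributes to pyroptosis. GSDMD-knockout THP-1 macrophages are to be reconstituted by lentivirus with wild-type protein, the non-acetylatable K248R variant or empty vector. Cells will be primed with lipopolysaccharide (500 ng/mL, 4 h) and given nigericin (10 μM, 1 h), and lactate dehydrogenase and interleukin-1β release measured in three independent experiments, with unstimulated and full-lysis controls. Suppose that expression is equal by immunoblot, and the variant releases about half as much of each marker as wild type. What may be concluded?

My first thought is whether the variant cells might simply be less well primed or activated. Both lines come from the same knockout background, receive the same stimuli and express equal gasdermin D, so a twofold upstream difference seems unlikely. Lactate dehydrogenase release also falls alongside interleukin-1β, which argues against a mere shortage of cytokine precursor. The empty vector will show how much release is independent of gasdermin D, and after one hour of nigericin I expect that to be small.

Next I ask what the substitution changes. Arginine keeps the positive charge and prevents acetylation, but it also blocks ubiquitination at that position and could subtly affect cleavage or pore assembly. Any of these could plausibly halve release. That limits what I can say about mechanism, although each would still mean that the residue matters.

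I would conclude that lysine 248 contributes to efficient gasdermin D-dependent pyroptosis and interleukin-1β release under these conditions, without being essential, assuming the variant remains above empty vector. The result is consistent with acetylation promoting activity. To attribute it to acetylation specifically, I would need to show that the site is acetylated in these cells and that altering acetylation affects wild type but not K248R.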